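A count based on shape admits anything that has that shape. When viruses burst cultured bacteria, even mutants that cannot make biofilm matrix may gather into large clumps. Software that scores every dark object calls these biofilm, and so hides the mutants' defect.

Pollen counting has a similar weakness. Some plants' grains carry small stained blobs, probably expelled cytoplasm, which are tallied as extra living grains and raise the apparent viability. In both cases, an unrelated object meets a loose definition.

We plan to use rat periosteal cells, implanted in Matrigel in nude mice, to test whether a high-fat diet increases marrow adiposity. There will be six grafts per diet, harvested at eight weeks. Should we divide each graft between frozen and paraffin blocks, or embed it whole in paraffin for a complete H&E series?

Divide it. An H&E series would define an adipocyte as a round hole, and such holes can also be non-fat spaces, probably leftover gel. Like the clumps and blobs, they would swell the count, and a diet effect could be obscured or invented. Size limits can rescue the other two assays, but none is established here. The holes must be identified by staining, and paraffin processing removes the lipid.

1. Reserve tissue for frozen sections at harvest and stain it with Oil Red O.
2. Stain for perilipin, the protein that coats fat droplets. Paraffin sections will do.
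3. Process known fat alongside for both stains.
4. Count only perilipin-rimmed vacuoles, supported by lipid staining. Report doubly negative ones as non-adipocytic spaces.
5. Before calling the surrounding cells marrow, distinguish them from inflammation by finding mixed blood precursors, megakaryocytes and sinusoids.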